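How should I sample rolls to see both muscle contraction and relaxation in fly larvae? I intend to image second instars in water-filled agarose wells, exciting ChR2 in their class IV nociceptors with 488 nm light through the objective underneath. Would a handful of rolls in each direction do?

The natural approach is to balance directions, but that doesn't balance phases. You'll get both directions about equally, yet around four fifths of rolls will show the facing muscles contracting. Those are fine for timing entry into the C-bend.

For relaxation, classify about 20 rolls by visible phase. If few relax, try lighting the far side, then collect more rolls if needed. Should that be too expensive, test Goro neuron activation. Neither change is a proven fix, so adopt one only if a recount shows a larger relaxing share.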